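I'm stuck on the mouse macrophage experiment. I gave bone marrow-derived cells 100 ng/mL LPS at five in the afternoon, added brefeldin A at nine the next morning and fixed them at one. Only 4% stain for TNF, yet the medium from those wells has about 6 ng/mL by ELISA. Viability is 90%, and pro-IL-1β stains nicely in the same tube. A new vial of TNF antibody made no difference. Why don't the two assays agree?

Your brefeldin A went in after the TNF burst was over. Macrophages make most of their TNF in the first few hours after LPS and then shut it down. The ELISA measures what accumulated overnight, whereas the stain shows only what was made between 16 and 20 hours, so both results are probably right. Pro-IL-1β persists inside the cell without any secretion block, and its good staining shows that stimulation and permeabilisation worked.

Repeat with the same 100 ng/mL LPS, add brefeldin A at 5 µg/mL with it or within 30 minutes, and fix at four hours. Most of the cells should be positive. Set the gate on unstimulated cells given brefeldin A, and use separate wells without it for the ELISA, since it will now block secretion. If you want the kinetics, add it at 0, 2, 6 and 16 hours and fix each set four hours later. Avoid leaving it on overnight, as viability suffers.

If the early window is also weak, test the supernatant from the blocked well. Plenty of TNF there means the brefeldin A isn't working, so use fresh stock rather than monensin, which traps TNF less well. If secretion is blocked but staining stays low, titrate a clone proven on fixed cells, such as MP6-XT22.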